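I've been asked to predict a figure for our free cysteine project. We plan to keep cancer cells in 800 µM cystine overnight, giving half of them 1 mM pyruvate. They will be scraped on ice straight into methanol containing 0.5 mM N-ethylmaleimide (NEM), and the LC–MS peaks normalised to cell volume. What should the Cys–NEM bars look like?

Most people would fear oxidation during handling, but immediate capping in the cold takes care of that. I'm more concerned that the treatment creates a second pool which the assay may count. Any such inclusive score flatters its supposed subject. Rehydration scored as drink minus urine does this: water held in the bowel by a rich milk drink passes for water the body has kept.

Here pyruvate holds cysteine aside in a reversible adduct, 2MTDC, and NEM draws it out again. I expect little or no drop in the pyruvate bar, even if free cysteine falls, and readers would infer that nothing happened.

That bar will show free plus reversibly bound cysteine, despite the low NEM dose. For the free pool, I'll request extra wells extracted in 80% methanol alone. There I'll measure 1DC and 3GC, stable conjugates that living cells make from cysteine and triose phosphates, and check those precursors as well. Sequestration should lower both conjugates and raise 2MTDC, so I'll plot those as fold changes against controls.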